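How much of a cell's behaviour is a response to the experimenter? When chick retina is trimmed for recording, corners tend to start a travelling electrical wave that can silence responses to light. The probable trigger is slight injury from the cutting.

Primary blood vessel cells given plasmid DNA often make little of the encoded protein, probably because they sense the foreign material and mount a defence. In each case, a necessary preliminary rouses the cells and distorts the measurement.

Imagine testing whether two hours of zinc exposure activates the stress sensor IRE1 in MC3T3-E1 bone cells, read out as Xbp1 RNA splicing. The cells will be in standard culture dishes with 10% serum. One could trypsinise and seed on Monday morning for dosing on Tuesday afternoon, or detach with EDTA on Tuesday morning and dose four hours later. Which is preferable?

The schedules leave different gaps between a disturbance and a measurement, and the shorter the gap, the likelier that the cells are still responding. Replating stands in for the cut or the plasmid, although here it raises the signal. Tuesday's seeding would give high controls, against which a modest zinc effect could vanish.

Choose Monday. EDTA sounds gentler, but MC3T3-E1 cells splice Xbp1 about as much after either method, in step with their spreading. This splicing is greatest roughly six hours after plating and has resolved by 24. Allow at least 24 hours before dosing, keep the dishes subconfluent, and collect zinc and control samples together.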